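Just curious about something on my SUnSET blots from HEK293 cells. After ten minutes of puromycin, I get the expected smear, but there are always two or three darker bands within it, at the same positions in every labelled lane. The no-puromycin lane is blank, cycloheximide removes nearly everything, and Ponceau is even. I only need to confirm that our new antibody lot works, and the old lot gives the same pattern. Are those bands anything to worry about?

No, those bands are nothing to worry about, and your new lot is working. A blank no-puromycin lane shows that the signal depends on puromycin, the loss with cycloheximide shows that it depends on translation, and the old lot gives the same pattern.

SUnSET smears are rarely perfectly smooth. Cells make a few proteins in very large amounts, and their full-length or nearly full-length puromycylated products can accumulate at particular sizes. Ribosome pausing can also favour certain chain lengths. Either would give bands at the same positions in every labelled lane, and you don't need to identify them to validate the antibody.

Go ahead and use the new lot at the same dilution, assuming the intensity is similar at matched exposure. Save this blot with both lot numbers as a reference for the next batch. If you quantify later, measure the whole lane over a fixed size range, including the bands, and normalise to Ponceau. Choose an exposure in which those darker bands aren't saturated, since they will reach the limit first.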